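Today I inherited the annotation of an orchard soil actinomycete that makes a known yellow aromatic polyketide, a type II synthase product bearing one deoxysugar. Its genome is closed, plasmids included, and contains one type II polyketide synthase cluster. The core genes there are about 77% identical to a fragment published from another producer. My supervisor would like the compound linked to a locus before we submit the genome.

Does 77% worry me? It would if several clusters competed, since core similarity mostly follows ancestry, and a weaker match carrying the sugar genes could make the entire compound. But this finished genome offers only one candidate, so there is no ranking to get wrong. I will assign the compound to that locus, label it putative, and submit. Reports on homology-based assignments are mixed, so I will make my usual check that the minimal synthase is intact and the neighboring genes suit the product.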